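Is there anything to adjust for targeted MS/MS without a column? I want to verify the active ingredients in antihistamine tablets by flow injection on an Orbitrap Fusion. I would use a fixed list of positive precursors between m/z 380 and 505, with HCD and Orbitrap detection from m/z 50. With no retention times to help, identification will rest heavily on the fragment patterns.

Test that lower limit before you commit to it. Although 50 is fine on a Q Exactive, a Fusion can under-record fragments above approximately five times the first mass. Your precursors are all well past 250, so the upper part of each pattern could be faint. There is little beyond example spectra behind this, and it doesn't turn up consistently across labs.

Infuse one of your standards near m/z 400, choosing one with fragments above and below 250. Go back and forth between first masses of 50 and 85 several times with everything else fixed. Read the raw intensities, since percentages of the base peak can mislead you.

A start of 85 is usable on an affected instrument, if not necessarily optimal. It removes any smaller amine fragments, so let the comparison justify the change. If peaks above 250 consistently grow while those at 85–250 stay about the same, use 85 and confirm that your standards match their library spectra. If they don't grow, run the tablets from 50.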